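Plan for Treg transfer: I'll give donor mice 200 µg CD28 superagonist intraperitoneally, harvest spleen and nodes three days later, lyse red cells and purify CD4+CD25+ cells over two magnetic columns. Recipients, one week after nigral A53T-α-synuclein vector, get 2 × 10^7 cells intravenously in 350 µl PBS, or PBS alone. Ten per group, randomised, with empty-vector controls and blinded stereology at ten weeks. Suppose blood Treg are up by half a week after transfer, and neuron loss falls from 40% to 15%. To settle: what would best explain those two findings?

CD28 superagonist cross-links CD28 and preferentially expands and activates Treg, so the day-three harvest should be rich in strongly suppressive cells. Free antibody is washed away during lysis, two columns and resuspension, leaving essentially only what is bound to the cells.

Could that be enough to expand the recipients' own Treg? Allowing roughly 10,000 to 100,000 antibody molecules per cell, 2 × 10^7 cells would carry about 0.05 to 0.5 µg. That is some 400 to 4,000 times less than the donor dose, and it would have to come off the donor cells and spread over a whole mouse's T cells. Carryover is too small to explain the findings.

The cells themselves are ample. A mouse has only a few million Treg in its spleen and nodes, so this transfer is several times that pool. Even if most are lost or settle in tissues, the survivors could readily raise blood Treg by half at one week.

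Neuron loss falling from 40% to 15% means that 25 percentage points, or about 60% of the expected loss, were prevented. Randomisation, blinded counts and the empty-vector baseline support reading that as real protection.

The best explanation is that the transferred, activated Treg persisted, enlarged the circulating pool and protected nigral neurons, most likely by damping the T-cell and microglial inflammation provoked by α-synuclein.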